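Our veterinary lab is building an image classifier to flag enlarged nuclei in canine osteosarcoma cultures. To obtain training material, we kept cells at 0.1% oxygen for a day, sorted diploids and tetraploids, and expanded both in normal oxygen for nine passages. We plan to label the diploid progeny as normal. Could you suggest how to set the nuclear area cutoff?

Define normal using never-hypoxic diploids grown to the same passage, and flag areas above their 95th percentile. Diploids sorted after severe hypoxia can develop enlarged nuclei during expansion and come to resemble their tetraploid siblings. Using yours as the baseline could teach the classifier that large nuclei are normal.

Before assigning labels, remeasure every fraction as log2(area / unexposed diploid median) and check its current ploidy. Evidence for this drift comes from a single Ewing sarcoma line, so compare early and late passages to see whether your canine cells do it.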